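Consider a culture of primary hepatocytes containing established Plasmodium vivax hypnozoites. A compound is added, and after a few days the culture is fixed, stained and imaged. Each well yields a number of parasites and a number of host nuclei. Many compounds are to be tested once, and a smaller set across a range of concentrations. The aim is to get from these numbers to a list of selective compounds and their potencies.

Retest host-toxic wells at lower doses even when their parasite counts are unchanged. This follows from what makes a parasite disappear.

Let N be the untreated count, D(c) the fraction damaged at concentration c, and R(c) the fraction of those removed before imaging. In a simple model,

count = N × [1 − D(c) × R(c)].

The usual reading assumes constant R, so counts can only fall as D grows. But removal appears to need healthy hepatocytes. When toxicity drives R toward zero, the count returns toward N, even with every parasite damaged. A high count in a toxic well therefore cannot reveal D. The procedure follows.

1. Measure host nuclei in every well. Aim for 40–50 hypnozoites in vehicle wells, use 200 nM nigericin as the positive control, and compute inhibition = 100 × (vehicle − test)/(vehicle − positive).
2. Screen at 10 µM, adding a lower dose if possible. Advance nontoxic compounds above about 75% inhibition.
3. Also advance all compounds with roughly 20% or greater nuclei loss, trying tenfold and hundredfold dilutions first if wells are scarce. Most will be nonselective.
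4. Run about twelve threefold dilutions from 50 µM in duplicate, remeasuring toxicity in these hepatocytes.
5. Find CC20, the concentration causing 20% nuclei loss, or give a bound. Fit a sigmoid without the points showing both toxicity and rebound, which understate the maximum and distort EC50. Leave them on the plot.
6. Demand reproducible inhibition without nuclei loss. Even 15–20% loss can accompany nonspecific reductions, and a threefold ratio of EC50s is insufficient alone.

R can also be small because time is short, so read suspected slow-clearing compounds at days 12–20.

The mechanism is unproven, and the evidence comes from one platform. Check that your rebound coincides with host damage, and otherwise examine precipitation, dispensing and segmentation. Do not assume this reasoning covers direct viability readouts.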